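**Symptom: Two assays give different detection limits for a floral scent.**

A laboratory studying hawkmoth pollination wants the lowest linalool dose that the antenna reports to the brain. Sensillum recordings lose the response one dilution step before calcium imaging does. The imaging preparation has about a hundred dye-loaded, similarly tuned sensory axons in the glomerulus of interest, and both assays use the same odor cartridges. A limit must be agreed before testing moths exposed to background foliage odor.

**Explanation:** It is tempting to accept the spike limit and dismiss the fluorescence as noise. However, an electrode must find perhaps one added spike amid a cell's ongoing discharge. The image gathers that addition from a hundred cells per puff. Averaging ten sensilla still samples only a tenth as many neurons as one imaged glomerulus.

**Remedy:** First establish whether the numbers allow a real response.

1. Return to the apparently ineffective dose. Estimate a rate increment, Δr, consistent with both its confidence interval and the responses at higher doses.
2. Obtain the firing rate's standard deviation between puffs, σ. A Poisson approximation is the square root of baseline rate divided by window length, √(r/T).
3. Work out d′ = Δr√N/σ, counting only loaded axons in N. Supposing Δr = 1 Hz and σ = 4 Hz, detectability rises from 0.25 in a single neuron to at most 2.5 in a hundred.
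4. With this much convergence and clear spiking one step higher, regard a faint calcium response as expected. Patchy loading, poor optics or strongly shared noise can remove the benefit.
5. Treat all loaded terminals in the glomerulus as one region and calculate a mean ΔF/F over repeated puffs for each moth.
6. Accept the response if it is larger than the solvent response and scales with dose. Seek confirmation in projection neurons where practical.

Report each limit with its assay. This advantage has little direct testing and no established general size, so locate the endpoint with your own cartridges.

**Before adding foliage odor:** Plan both imaging and spike dose-response curves for exposed and unexposed moths. Adaptation can lower evoked firing while terminal calcium holds steady, so unchanged fluorescence would not prove unchanged sensitivity. Where the assays diverge, examine presynaptic inhibition, synapse number and terminal calcium regulation before inferring an antennal change that the electrodes missed.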